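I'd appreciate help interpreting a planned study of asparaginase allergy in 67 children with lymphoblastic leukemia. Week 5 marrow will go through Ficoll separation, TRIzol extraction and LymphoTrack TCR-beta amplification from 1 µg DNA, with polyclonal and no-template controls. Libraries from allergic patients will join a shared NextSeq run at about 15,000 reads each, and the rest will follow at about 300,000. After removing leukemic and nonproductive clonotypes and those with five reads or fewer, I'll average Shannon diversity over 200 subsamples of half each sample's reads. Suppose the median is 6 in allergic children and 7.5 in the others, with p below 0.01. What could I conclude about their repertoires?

The allergic children will be sequenced twenty times less deeply than everyone else, so allergy and depth are completely confounded. Taking half of each sample's reads preserves that imbalance, however often you repeat it.

Shannon diversity can tolerate unequal depth when a few abundant clones dominate, but 1 µg of DNA represents roughly 150,000 cells, plausibly including thousands of rare T-cell clones. Your filter makes their loss much worse. To reach six reads, a clonotype needs a frequency of about 0.04% in an allergic child, but only 0.002% in the others. A clone at 0.01% would give one or two reads and be discarded in the first group, yet give about 30 and be kept in the second.

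This lowers diversity in the allergic group, exactly the direction of your result. With natural logarithms, a gap of 1.5 means about 4.5-fold fewer effective clonotypes, which this bias could produce by itself. The small p value cannot separate a consistent technical difference from a biological one, so you could not conclude that allergic children have narrower repertoires.

Sequence both groups to similar depth, mixed across runs. If that is impossible, remove leukemic and nonproductive reads, subsample every library to the same absolute count, and only then apply the five-read filter and calculate diversity. A gap that survives would support an association with allergy.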